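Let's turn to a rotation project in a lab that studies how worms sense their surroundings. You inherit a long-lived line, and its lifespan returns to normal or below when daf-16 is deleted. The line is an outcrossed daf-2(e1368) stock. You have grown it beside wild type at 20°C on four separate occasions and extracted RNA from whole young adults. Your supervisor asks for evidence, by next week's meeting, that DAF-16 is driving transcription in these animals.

Before you pick primers, ask what kind of mutant you have. With a cilia mutant such as daf-10, you would need to be careful. Those animals can depend on DAF-16 for their long life while showing no increase in sod-3 or mtl-1. You would have to look at repressed targets too, and untangle their regulators with crosses.

But look at the genotype. Whatever else the lab studies, this is a daf-2 mutant. Insulin-like signalling is reduced at the receptor, and the classic induced reporters suit that situation. So we do the ordinary experiment.

Begin by confirming that your harvests were matched for developmental stage. Treat the RNA with DNase, and reverse-transcribe equal amounts from every sample.

Next, take primers for sod-3, mtl-1 and several stable reference genes. Run a dilution series to make sure that each pair roughly doubles its product per cycle. Then amplify all four biological replicates, including controls without template and without reverse transcriptase.

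Now do the arithmetic. In each sample, take the reporter's Ct and subtract the average Ct of the references. That is your ΔCt. Mutant minus wild type gives ΔΔCt, and reversing the sign gives the log2 fold change. A reporter that comes up two cycles earlier after normalization is therefore four times as abundant. Do your statistical test on the ΔCt values, and remember that you have four replicates, however many wells you filled.

If both reporters go up, tell your supervisor that the result supports increased DAF-16 activity. To pin down the cause, grow the daf-16; daf-2 double beside the daf-16 single and check that the induction disappears. If the reporters don't go up, verify the stock and the assay, using a stronger daf-2 allele as a positive control. For this line, the standard reporters are the right place to put your effort.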